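To count DNA breaks in a cell, microscopists have an enzyme attach fluorescent nucleotides to each broken end. Recipes rich in ordinary nucleotides miss breaks, probably because these are added faster and leave some ends dark.

Metabolic engineers, meanwhile, fasten enzymes to fat droplets in yeast to boost production. Two fusions that help separately can yield less together than the better one alone, probably for want of surface. In both cases, ingredients seem to depend on something there isn't enough of.

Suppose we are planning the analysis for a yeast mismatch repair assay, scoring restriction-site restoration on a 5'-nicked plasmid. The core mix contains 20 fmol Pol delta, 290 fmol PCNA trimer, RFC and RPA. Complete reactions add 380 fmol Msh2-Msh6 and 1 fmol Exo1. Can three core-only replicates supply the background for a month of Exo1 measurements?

That background would be measured before a second user of one component arrives, and an activity forced to share often shrinks. Here the droplet surface corresponds to PCNA, the sliding clamp. Pol delta uses it to push aside the nicked strand, restoring the site without excision, but Msh2-Msh6 binds it too. Subtracting the core signal would remove background that is no longer there, understating repair. Unlike the microscopists, though, we needn't change the recipe, only the control.

Msh2-Msh6 at this slight excess, about 1.3 per PCNA trimer, nearly abolishes displacement. It acts through its PCNA interaction, possibly by competition, and need not bind the mispair. Yield therefore drops almost to zero when it is added and recovers with Exo1 or Rad27. In each replicate, run the core alone, with Msh2-Msh6, with Exo1, and with both. Record mature product separately from total cut DNA, recognising polymerase-only product by its slower, flap-bearing fragment. Then measure Exo1's contribution against the lane containing Msh2-Msh6 without nuclease.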